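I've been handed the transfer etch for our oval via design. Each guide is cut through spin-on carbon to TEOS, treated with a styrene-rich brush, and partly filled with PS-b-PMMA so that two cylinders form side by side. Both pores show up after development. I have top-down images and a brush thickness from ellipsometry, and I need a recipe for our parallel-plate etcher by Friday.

My first thought is to time the breakthrough from the brush thickness, but that assumes both cylinders reach bottom. I have two different surfaces here. The brush may make the carbon PS-wetting while the TEOS still prefers PMMA. Wouldn't that anchor the cylinders? Not necessarily, because PMMA can spread across the floor as a separate layer, with its attached PS stacked above. Both pores could end on tens of nanometers of polymer and look fine from overhead.

I'll anneal lamellar PS-b-PMMA, 1.25 periods thick, on bare and brushed coupons of each material. Islands mean PS wetting and holes mean PMMA wetting, with bare oxide as my PMMA-wetting reference. Islands on brushed carbon with holes on brushed TEOS would point to plugs.

I can't borrow a thickness from round guides, so I need TEM sections through both pores. I'll divide the thicker residue by this etcher's in-hole rate in directional oxygen, add overetch, and check the mask budget. After the fluorocarbon etch, I'll strip the mask and confirm that both vias transferred.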